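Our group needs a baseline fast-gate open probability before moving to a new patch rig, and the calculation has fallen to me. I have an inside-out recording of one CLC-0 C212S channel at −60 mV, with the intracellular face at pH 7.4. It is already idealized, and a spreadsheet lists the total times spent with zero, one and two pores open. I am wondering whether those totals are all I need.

Raw totals mislead when slow-gate closures inflate the zero-current time. That happens in Y512A, where some last under 200 ms and pass for fast closures. There I would discard events beyond five fast closed-time constants, about 50 ms.

This channel is C212S, though, and at −60 mV and pH 7.4 its slow gate stays essentially open. I can use the totals as they stand. With T₀, T₁ and T₂ as the times at each level, I'll calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂) and send that as our baseline.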